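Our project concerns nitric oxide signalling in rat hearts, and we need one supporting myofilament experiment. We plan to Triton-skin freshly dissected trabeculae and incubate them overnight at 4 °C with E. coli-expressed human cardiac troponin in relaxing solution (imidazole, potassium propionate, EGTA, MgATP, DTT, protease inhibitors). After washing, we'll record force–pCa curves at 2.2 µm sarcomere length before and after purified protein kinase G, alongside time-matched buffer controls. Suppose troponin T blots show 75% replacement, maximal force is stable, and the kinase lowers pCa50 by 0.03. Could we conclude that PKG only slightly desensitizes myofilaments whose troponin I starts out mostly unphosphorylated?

We have two claims to support: that the shift is small, and that troponin I was mostly unphosphorylated when PKG arrived. Fixed sarcomere length, stable maximal force and time-matched controls deal reasonably with length effects and rundown, so let's accept the 0.03 shift and examine the starting state.

Troponin made in E. coli lacks the relevant phosphorylation. Since it exchanges as a complex, 75% troponin T replacement is a fair guide to troponin I replacement. Even if the native quarter were fully phosphorylated, we'd have a mostly unphosphorylated pool, provided the new protein stayed as it was made.

Now we follow that protein through the night. It sits with freshly skinned tissue and MgATP for many hours, with no kinase inhibitor. Triton removes membranes and much soluble protein, but kinases, including anchored PKA, can remain associated with myofilaments. Cold slows them without stopping them, and EGTA suppresses only calcium-dependent activity. Residual phosphatases may oppose them, but we don't know the balance. The recombinant troponin I could therefore become phosphorylated during exchange, and a troponin T blot wouldn't show it.

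This matters because PKA and PKG both target serines 23 and 24, whose phosphorylation lowers calcium sensitivity. If those sites were already largely occupied, we'd see a small shift even if PKG strongly desensitizes unphosphorylated filaments. Our buffer controls share the overnight incubation, so they can't separate these explanations, and washing won't remove covalently attached phosphate.

We therefore can't draw that conclusion yet, because there is a real risk that phosphorylation during exchange masked the response. We should measure troponin I phosphorylation by Phos-tag blot in matched trabeculae after exchange and washing, and again after PKG, using the recombinant stock as the unphosphorylated reference. The claim holds if phosphorylation starts low and rises substantially while pCa50 moves by only 0.03.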